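A flat light-scattering trace after thawing seems to say that an additive has saved your protein. In fact, almost all of it may have precipitated. A low dose can stop existing clumps from enlarging, while keeping the protein soluble takes far more.

Our microscopy users face something similar. Flight-muscle nerves in ageing mutant flies can look long and healthy while losing their synaptic proteins, because the stain labels membrane regardless. Either signal can be obtained without the outcome it is taken to show.

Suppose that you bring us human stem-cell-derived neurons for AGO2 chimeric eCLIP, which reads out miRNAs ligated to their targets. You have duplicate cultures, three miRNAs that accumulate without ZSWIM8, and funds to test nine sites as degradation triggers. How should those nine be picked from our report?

The chimera count is your trace or stain: a site can score highly through binding alone. Sorting on that column may fill your nine places with ordinary targets, probably because it ignores the extensive 3′ pairing that most triggers need. This can occur in mouse AGO-CLASH, but labs' experiences differ, so treat it as a possibility with your cells and method.

We recommend using chimeras as evidence of binding, without a high cutoff. Retain UTR and noncoding RNA sites with a perfect seed match, at most seven successive mismatches after it, and six successive pairs in the miRNA's last 13 nucleotides. Require positive phyloP conservation scores for both paired segments. Order the survivors by predicted binding energy of the 3′ region alone, check that known triggers score well, and take the strongest three per miRNA.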